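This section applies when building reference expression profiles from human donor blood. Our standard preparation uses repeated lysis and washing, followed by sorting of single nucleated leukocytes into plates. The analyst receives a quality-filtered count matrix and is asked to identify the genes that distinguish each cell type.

Most people first delete haemoglobin-positive wells as oddities, but co-sorted red cells can make them common.

1. Average log(normalised CPM + 1) over HBA1, HBA2 and HBB per well, because ordinary filters miss these passengers.
2. Divide the histogram at any valleys, since cutoffs vary between datasets. Count affected wells, because the tentative mouse figure of around 40% may not transfer.
3. Preserve identifiable leukocytes with adequate non-globin depth, since their profiles remain useful.
4. Include tier, or the continuous score, in marker tests, because globin consumes reads.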